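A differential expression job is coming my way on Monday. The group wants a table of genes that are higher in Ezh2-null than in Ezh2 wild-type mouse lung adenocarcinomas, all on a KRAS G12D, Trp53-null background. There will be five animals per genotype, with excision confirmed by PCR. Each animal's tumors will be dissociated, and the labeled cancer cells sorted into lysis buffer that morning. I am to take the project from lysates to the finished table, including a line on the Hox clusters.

Is there any reason these samples would give the wrong picture of the tumors? Ezh2 knockouts mislead in this cancer when cells grown as monolayers stand in for cells in the lung. Deletion raises Hox genes on plastic, whereas they stay silent in tumoroids and tumors, and many signatures move in opposite directions. Someone choosing targets from cultures therefore needs tumoroids checked against freshly sorted cells.

My cells, though, go from the mouse through the sorter into lysis buffer. Whatever makes monolayers respond differently, these cells will never have grown as one. I am measuring the very population the group is asking about, so an ordinary comparison of genotypes is right.

1. I will extract RNA, check its integrity and prepare the libraries with both genotypes represented in each batch.
2. After sequencing, I will align the reads, count them by gene and review the usual mapping and sample quality summaries.
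3. I will drop genes with too few counts to test and normalize for library size and composition. Each mouse counts as one replicate.
4. I will fit a negative binomial model of null against wild type and adjust the P values for multiple testing.
5. I will list genes with a log fold change above 0.5 and an FDR below 0.05, giving the mean expression beside each.

I expect Foxp2 to go up, since it does so in these tumors as well as in culture. I also expect next to no Hox reads in either genotype. That will be the real answer for the Hox line, and I will report those genes as silent.

I will book the ten libraries and build the table directly from the five-versus-five comparison.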